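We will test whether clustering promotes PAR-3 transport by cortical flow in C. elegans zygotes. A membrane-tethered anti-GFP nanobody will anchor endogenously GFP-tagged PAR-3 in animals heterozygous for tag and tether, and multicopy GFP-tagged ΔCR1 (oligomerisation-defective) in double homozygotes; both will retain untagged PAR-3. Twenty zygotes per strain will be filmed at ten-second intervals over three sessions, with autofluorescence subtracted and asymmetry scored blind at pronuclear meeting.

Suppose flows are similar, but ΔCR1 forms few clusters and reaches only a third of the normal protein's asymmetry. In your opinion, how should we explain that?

Tagged PAR-3 has to be captured by the nanobody, carried forward by flow, and remain displaced until you score it. Tethering largely addresses the monomer's poor membrane binding, but it does not stop lateral diffusion or exchange of the tether itself. Flow at roughly 0.1 µm/s moves material about 30 µm in five minutes. A monomer diffusing at roughly 0.5 to 1 µm²/s spreads about 20 µm in that time, erasing much of the gradient. Clusters diffuse more slowly, stay bound longer and engage the cortex better.

The strains also differ in dose of both tether and tagged protein. However, the fractional asymmetry produced by flow and diffusion is largely independent of concentration, and extra protein should, if anything, favour clustering. Dose would matter chiefly if ΔCR1 overwhelmed the tether and left a uniform cytoplasmic pool, which autofluorescence subtraction would not remove. To explain a threefold reduction alone, that pool would have to supply about two-thirds of the signal scored as membrane. This is unlikely with a clear membrane rim and the doubled tether dose, and you can check it in the existing films by subtracting adjacent cytoplasm and plotting asymmetry against brightness.

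Untagged PAR-3 could also carry tagged protein along. It will co-assemble with the normal protein, which is part of the mechanism under test, but should recruit ΔCR1 poorly. Any residual association would shrink the difference you see. Its presence also helps keep polarity and flow comparable.

I would explain the result as clustering promoting effective transport by flow, with membrane attachment alone being insufficient. Tethered ΔCR1 probably still drifts anteriorly, giving the residual third, but redistributes too quickly to accumulate fully. The endpoint does not separate slower diffusion, longer residence and stronger cortical coupling, so I would not read it as a threefold difference in transport speed.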